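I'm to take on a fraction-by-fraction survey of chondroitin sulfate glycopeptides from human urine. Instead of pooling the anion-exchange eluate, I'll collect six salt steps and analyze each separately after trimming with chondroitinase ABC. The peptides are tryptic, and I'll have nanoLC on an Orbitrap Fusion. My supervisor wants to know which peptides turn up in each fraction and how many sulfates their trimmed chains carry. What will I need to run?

The usual plan would be negative mode, on the assumption that positive ionization destroys sulfates. That would generally give me poor peptide fragmentation, and it puts the loss in the wrong place. On this instrument, trimmed glycopeptides of 6 to 18 sugars lose only limited sulfate in the positive-mode source. The extensive loss happens in HCD, after the mass is recorded. I'll start with one positive run per fraction.

First I'll desalt each fraction and digest with 10 mU chondroitinase ABC in 50 μl of 55 mM ammonium acetate, pH 8.0. I want longer chains, so I'll allow 30 seconds; three hours would give hexasaccharides.

I'll use C18 with 0.2% formic acid, spray at 1.8 kV, and collect MS1 at 120,000 resolution over m/z 600–2000. Charges 2+ to 7+ get HCD at 30% and 40%, read at 30,000 resolution.

My search needs serine additions of 993.2809 + 379.1115k + 79.9568s Da, also as neutral losses, with k extra disaccharides beyond the hexasaccharide and s sulfates. I'll cap s at two for hexasaccharides and k + 3 otherwise, use 5 ppm for precursors and 20 ppm for fragments, and assign anything beyond 12 sugars by hand.

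To believe a hit, I need m/z 362.11 and 214.09, three or more b/y ions, and linker fragments or the bare peptide. The count comes from the composition fitting the precursor within 10 ppm. I must subtract any phosphate: phosphorylated xylose gives bare peptide plus 212.0086 Da, against 211.9991 Da for sulfated xylose.

My counts are only minimums until I've checked our source, so I'll overlay traces 79.9568 Da apart. A minor or separately eluting lighter form lets me accept them. Otherwise I'll reinject with softer settings. If its share drops, I'll keep those settings and leave the earlier counts as minimums. If it holds steady, that favors a real glycoform and I'll keep the counts. Then I'll tabulate peptides and precursor totals for all six fractions.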